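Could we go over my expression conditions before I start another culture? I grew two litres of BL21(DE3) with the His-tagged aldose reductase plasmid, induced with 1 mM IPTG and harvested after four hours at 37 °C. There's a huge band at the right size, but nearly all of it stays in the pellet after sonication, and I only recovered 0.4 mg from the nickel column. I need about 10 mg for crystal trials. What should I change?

Lower the induction temperature first. Your protein is most likely forming inclusion bodies because it is being made too quickly at 37 °C, and aldose reductase normally expresses well in soluble form.

1. Grow to an OD600 of about 0.6, cool the flasks to 18 °C, then add 0.1 to 0.2 mM IPTG and leave for 16 to 20 hours.
2. Resuspend in 5 to 10 mL per gram of 50 mM Tris pH 8, 300 mM NaCl, 10 mM imidazole, 5% glycerol and 0.5 mM TCEP. Add lysozyme and sonicate in short bursts on ice, since unbroken cells and overheating also put protein in the pellet.
3. Wash the nickel column with 20 to 30 mM imidazole and elute with 250 mM, saving the flow-through to check binding.

Before committing two litres, compare 50 mL cultures at 18 and 25 °C, running equivalent amounts of total, soluble and pellet fractions. A pellet dominated by your band indicates inclusion bodies, whereas one resembling whole cells indicates poor lysis. You only need 5 mg per litre, so partial solubility should be enough.

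If it stays insoluble, check the plasmid sequence, then try GroEL/GroES coexpression or a cleavable SUMO fusion before refolding. For crystals, finish with gel filtration and add NADP+, which stabilises the enzyme.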